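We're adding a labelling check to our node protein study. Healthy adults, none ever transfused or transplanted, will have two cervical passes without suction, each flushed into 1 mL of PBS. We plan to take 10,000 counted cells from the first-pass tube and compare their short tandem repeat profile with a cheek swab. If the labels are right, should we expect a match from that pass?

People usually ask about blood in the needle, but any blood here is the donor's own and carries the same genotype.

A subtler issue is that you are relying on one very small collection. When little is picked up and then heavily diluted, measurements of amount become weak and erratic. First passes from these nodes do seem prone to this, which is why the second pass's first flush is the provisional choice for soluble proteins.

Your first-pass tubes may well be low in protein too, but that cannot change whose cells they contain. Repeat lengths are the same in a lean aspirate as in a rich one, and 10,000 cells hold about 60 ng of DNA, where typing needs around 1 ng. Expect a match. Use the first-pass cells as planned, extract and type them routinely, and compare them with the swab.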